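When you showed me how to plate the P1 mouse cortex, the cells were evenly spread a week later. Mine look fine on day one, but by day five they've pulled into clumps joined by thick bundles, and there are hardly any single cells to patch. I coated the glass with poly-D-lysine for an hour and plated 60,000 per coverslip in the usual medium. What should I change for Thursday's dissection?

Your neurons are most likely losing their grip on the glass, so I'd change the coating first. On a weak coating they attach initially, then pull together as their neurites build tension.

1. Clean the coverslips by Tuesday. Soak them overnight in 1 M HCl, rinse thoroughly in water, then sterilize in ethanol and dry.
2. On Wednesday, coat overnight with fresh 0.1 mg/mL poly-D-lysine in borate buffer, pH 8.5. Check that it is at least 70 kDa and that the coverslips aren't floating.
3. On Thursday, rinse three times with sterile water, since free polymer is toxic. Give half the coverslips 5 to 10 µg/mL laminin for two hours at 37 °C, without letting it dry.
4. Keep 60,000 cells, since day one looked fine, but plate a few coverslips at 40,000 too. Feed with gentle, warm half changes.

Include two coverslips prepared your old way and compare on day five. If only those clump, you've found the problem. If everything clumps, try another lot of glass and poly-D-lysine, and check whether glia are spreading underneath, as adding AraC too early removes that support. The dependable fallback is plating onto an astrocyte layer, which takes a week or two to prepare.

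Meanwhile, cells at the edges of your current clumps may still be patchable.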